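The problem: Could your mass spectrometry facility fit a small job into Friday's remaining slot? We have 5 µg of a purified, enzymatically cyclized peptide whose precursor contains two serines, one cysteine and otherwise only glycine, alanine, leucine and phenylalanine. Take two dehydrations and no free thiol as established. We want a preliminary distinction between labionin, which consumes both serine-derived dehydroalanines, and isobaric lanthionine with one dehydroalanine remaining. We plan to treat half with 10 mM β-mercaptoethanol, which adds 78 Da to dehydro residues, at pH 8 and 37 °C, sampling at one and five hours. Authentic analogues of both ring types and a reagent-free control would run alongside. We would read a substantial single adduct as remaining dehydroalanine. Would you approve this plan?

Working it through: The two products have the same mass, but only the lanthionine form retains an electrophilic double bond, so thiol addition asks the right question. I need to see whether anything else could give 78 Da, or prevent it from appearing.

Mercaptoethanol also reduces and forms disulfides. With the only cysteine already in a thioether, there is nothing to reduce or pair with, and a mixed disulfide would add 76 Da anyway. Glycine, alanine, leucine and phenylalanine offer no competing electrophile, and without threonine there is no slowly reacting dehydrobutyrine to confuse the count.

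Could warm, mildly basic buffer open a ring by elimination, creating a dehydroalanine that the reagent then traps? That would be a real false positive, and the reagent-free sample could miss it because opening leaves the mass unchanged. But I know these thioethers generally need harsher conditions, and the authentic labionin receives identical treatment, so it should reveal any such chemistry. It would equally expose noncovalent adducts surviving the electrospray source.

A false negative could come from a shielded dehydroalanine or from the thiol oxidizing in air. Yet 10 mM is a large excess at any sensible volume, the lanthionine analogue tests reagent activity, and the two time points help reveal slow addition. The analogue may not reproduce the exact conformation, but the proposed inference rests on a substantial positive signal and is only preliminary.

This peptide is hydrophobic, so some may stick to the tube. Still, 2.5 µg of a small peptide is on the order of a nanomole, ample for two measurements, and half remains untreated. The adduct may ionize differently or separate into diastereomers, which would affect exact percentages without changing whether one molecule has added.

None of these objections survives the composition and the controls already included. I am confident enough to approve the plan as written for Friday, and with the analogues behaving as expected, I would read a substantial single adduct as good preliminary evidence for lanthionine with one remaining dehydroalanine.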